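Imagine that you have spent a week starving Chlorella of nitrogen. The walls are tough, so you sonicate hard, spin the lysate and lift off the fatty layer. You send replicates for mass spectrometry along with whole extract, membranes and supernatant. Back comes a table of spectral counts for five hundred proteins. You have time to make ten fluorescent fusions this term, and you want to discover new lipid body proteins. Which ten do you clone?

A true coat protein can be plentiful in such a crude layer without being enriched over any control. Demand enrichment, and you may throw it away. So divide counts by protein length, express each quotient as a share of its sample's total, and average the replicates. Drop obvious contaminants and clone mostly the highest reproducible entries, even without starvation induction or hydrophobic anchors. If droplets stain intact and your known coat protein is abundant, carry on, and take no cutoff from its ratio. This advice rests on little evidence, so check every fusion against a lipid stain.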